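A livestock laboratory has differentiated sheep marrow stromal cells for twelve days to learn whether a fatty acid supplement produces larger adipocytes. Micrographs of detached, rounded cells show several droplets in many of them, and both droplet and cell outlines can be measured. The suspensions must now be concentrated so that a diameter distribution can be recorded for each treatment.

Which cells reach the microscope depends on where they travel during the spin, and that depends on density.

Let f be the fraction of cell volume occupied by lipid. Weighting lipid and the remaining contents by volume gives a density of approximately 0.91f + 1.06(1 − f) g/mL. Buffer is near 1.00 g/mL, so flotation requires 1.06 − 0.15f < 1.00, or f above about 0.4.

Because volume scales with diameter cubed, f = Σd³/D³, for droplet diameters d and cell diameter D. A single droplet must therefore span three quarters of the cell. A fatty-looking cell can still sink and be missed by skimming.

This remains untested as an explanation of why six-day OP9 adipocytes pellet, even above 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floating adipocytes, and the difference is unexplained.

It follows that the sheep cells must be located by observation. Reserve a mixed, unspun sample from each treatment, spin the remainder gently, and retain every fraction. Count and size nucleated, lipid-rich cells in each against the reserve. To purify, collect and wash any floating layer. For sinking adipocytes or defined sizes, use gentle size separation.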